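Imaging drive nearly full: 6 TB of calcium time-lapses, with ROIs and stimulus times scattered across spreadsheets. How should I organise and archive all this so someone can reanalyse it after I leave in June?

I'd build one documented archive on institutional storage, organised around a master table that links every recording to its ROIs and stimulus times. Ask IT now for about 8 TB plus an independent backup, owned by your PI so that it outlives your account. Verify both copies with checksums before clearing the drive.

Tackle the spreadsheets first, since only you can decode them. Give each recording a unique ID and one row in a CSV listing its path, date, sample, condition, indicator, frame interval, pixel size and any reason for exclusion. Start with data behind papers.

Give each recording a folder containing the untouched raw file, ROIs as ImageJ sets or label masks, extracted traces and a stimulus CSV. State the time units, whether frames count from zero or one, and whether ROIs were drawn before or after motion correction. Keep the original spreadsheets too.

Add your code, software versions and a README explaining background subtraction, baseline calculation and which recordings made each figure. If space allows, export proprietary files as losslessly compressed OME-TIFF. NWB is better if your successors already use it, and the BioImage Archive suits data you can publish.

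By April, have a colleague reproduce one figure panel from the archive without your help. Wherever they get stuck is what still needs documenting.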